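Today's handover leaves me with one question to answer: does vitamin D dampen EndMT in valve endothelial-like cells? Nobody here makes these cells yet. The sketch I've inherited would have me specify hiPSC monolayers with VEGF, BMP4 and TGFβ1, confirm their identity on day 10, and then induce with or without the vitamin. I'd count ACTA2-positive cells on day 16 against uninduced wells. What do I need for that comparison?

My counts will combine induced change with whatever the cells do unaided. Three-factor monolayers can appear endothelial on day 10 and still go mesenchymal by day 16 uninduced. Labs differ here, so I'll check PECAM1, NFATC1 and ACTA2 in my uninduced wells on both days. If we had a recipe whose markers held, I'd keep it. Starting fresh, I'll take progenitors through Wnt3a/BMP4 and then FGF2/BMP4 in E6, specify with only 100 ng/mL VEGF, and leave controls in it. I expect mostly endothelial controls, and I'll judge vitamin D in those batches.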